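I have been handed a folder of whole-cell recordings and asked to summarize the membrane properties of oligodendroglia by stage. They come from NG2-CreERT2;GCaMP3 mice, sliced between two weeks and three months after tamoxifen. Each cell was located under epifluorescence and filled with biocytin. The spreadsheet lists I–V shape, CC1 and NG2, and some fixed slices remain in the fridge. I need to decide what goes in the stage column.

The rectifying NG2+/CC1− cells with sodium currents are precursors. My first impulse is to enter the linear, CC1+/NG2− cells from older mice as mature, but a cell that is still differentiating would give identical entries.

So how did a cell get into this folder? Someone had to see it glow. GCaMP3 dims as these cells mature, which means the myelinating ones were probably overlooked at every age. I will enter "differentiating (putatively premyelinating)" even for the oldest animals, and note the selection by live fluorescence. I can't infer that the tissue lacked myelinating cells.

I would change an entry if I saw filled processes continuous with sheaths positive for myelin basic protein (MBP). I'll stain the stored slices for MBP with 1% Triton and four nights of primary, then step through at about 0.3 µm so that overlying myelin doesn't fool me. Negatives will count only where adjacent myelin stains equally deep.

Since the dimming rests on qualitative observation, I'll also request anti-GFP on fixed sections and look for myelinating cells that only amplification reveals.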